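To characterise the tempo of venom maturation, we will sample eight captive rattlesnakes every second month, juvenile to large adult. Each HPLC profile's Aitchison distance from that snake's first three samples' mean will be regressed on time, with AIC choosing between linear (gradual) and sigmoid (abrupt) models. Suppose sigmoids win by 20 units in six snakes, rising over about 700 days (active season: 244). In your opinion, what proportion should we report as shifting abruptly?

AIC compares how well curves fit, with a penalty for extra parameters. A sigmoid can beat a straight line whenever a trajectory starts flat and later levels off, however slowly it moves in between. Venom that matures gradually towards a stable adult composition will do just that, so a 20-unit advantage strongly supports curvature but does not measure speed.

The tempo lies in the width of the transition. Here, 700 days is nearly two calendar years, almost three times the length of an active season, and spans about eleven or twelve sampling intervals. A switch within one season would have been completed in about four intervals, which this design could resolve.

I would therefore not report six of eight (75%) as abrupt. Those six changed gradually but nonlinearly, and nothing given supports an abrupt shift in the other two, so none of the eight is demonstrably abrupt. Define abruptness beforehand, for example as moving from 10% to 90% of the change within one active season, and report each snake's transition time with its uncertainty.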